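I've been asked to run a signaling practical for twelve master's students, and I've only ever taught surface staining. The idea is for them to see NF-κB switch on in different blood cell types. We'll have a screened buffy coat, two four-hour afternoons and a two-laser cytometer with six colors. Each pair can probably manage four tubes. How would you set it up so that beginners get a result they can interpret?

I'd measure IκBα loss, which is usually clearer than phospho-p65. Give each pair four tubes of a million PBMCs, prepared and rested beforehand, to treat at 37°C:

- Unstimulated cells set the baseline.
- LPS at 100 ng/mL for 30 minutes activates mainly monocytes.
- PMA at 50 nM (about 30 ng/mL) for 30 minutes activates essentially all T and B cells, with little change in monocytes. You don't need ionomycin, because PKC activation is enough for IκBα loss.
- Unstimulated cells stained without anti-IκBα show background.

On afternoon one, stimulate, fix in 2% formaldehyde for 10 minutes and freeze in 90% methanol. On afternoon two, wash twice, stain for CD3, CD20 (cytoplasmic epitope), CD33 and IκBα, then overlay histograms for each population.

Rehearse once to check clones, timing and each population's response, keeping spare fixed cells. Have students sketch predictions first, since beginners expect activation to increase the signal.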